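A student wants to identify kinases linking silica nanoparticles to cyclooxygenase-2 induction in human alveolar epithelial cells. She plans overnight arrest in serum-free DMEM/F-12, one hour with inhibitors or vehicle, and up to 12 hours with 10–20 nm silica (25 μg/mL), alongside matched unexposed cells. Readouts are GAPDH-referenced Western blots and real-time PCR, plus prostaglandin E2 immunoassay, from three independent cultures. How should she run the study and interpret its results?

Your student's signal passes from transcript to enzyme to secreted prostaglandin, and the first place to lose it is the cell itself. Silica is more membrane-damaging without serum, and inhibitors could add to that. This dose and duration are reasonable, but substantial cell loss could imitate inhibition, so she should confirm viability with the combined treatments.

The particles could also capture what she measures. However, 25 μg supplies only roughly 50 cm² of surface, enough for several micrograms of protein, which SDS buffer should release. Any RNA loss should affect target and GAPDH similarly. Prostaglandin E2 and silica are both negatively charged in medium, so little should leave with the particles when she clears the supernatant.

Finally, prostaglandin production needs arachidonate release as well as cyclooxygenase-2. An inhibitor could lower it substantially by affecting phospholipase A2 or cyclooxygenase activity, but her RNA and protein measurements will distinguish that from reduced induction.

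She can run the study as planned. I would have her establish a time course, sampling RNA at roughly 2 to 6 hours and protein and medium at 6 to 12, keep inhibitors present throughout, and compare each treatment with its own inhibitor-matched unexposed cells. Reduced induction of RNA and protein, with lower prostaglandin E2 and preserved viability and GAPDH, implicates that kinase in the induction pathway. A fall in prostaglandin alone points to substrate supply or enzyme activity. Early phosphorylation and knockdown or a second, unrelated inhibitor would then confirm each candidate.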